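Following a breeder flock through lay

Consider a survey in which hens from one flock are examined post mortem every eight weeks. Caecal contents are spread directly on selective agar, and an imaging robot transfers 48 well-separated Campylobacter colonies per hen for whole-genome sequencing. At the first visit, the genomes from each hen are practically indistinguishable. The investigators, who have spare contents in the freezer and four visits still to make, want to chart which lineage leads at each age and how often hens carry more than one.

Measure composition by deep amplicon sequencing of the caecal contents themselves, paired with a sweep of all growth on the plate. A robot, like a person, takes only discrete colonies, and genome sequencing cannot reveal what was never picked. Types that are plentiful in the caecum, and present on the agar, can be absent from dozens of picks. The type that fills the picks may even be a minority. The familiar 95% limit, 1 − 0.05^(1/n), about 6% for 48 matching colonies, therefore applies to pickable colonies alone.

At each visit, homogenise the contents, freeze one aliquot and plate a second. Let the robot finish, then harvest the entire surface, confluent patches included. Prepare DNA from this harvest and, by bead beating, from the frozen aliquot. Begin with a tenfold dilution to relieve inhibition. Run triplicate high-fidelity PCRs of the porA short variable region, with blanks and preferably a defined mixture, and sequence deeply.

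Resolve exact variants without imposing a single length. Discard chimeras, sequences containing stop codons and variants totalling ten reads or fewer, and regard the remaining rare ones as possible errors or barcode cross-talk. Check that rarefaction curves level off before subsampling to a common depth.

Next calculate the Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ), between direct and sweep proportions. Expect fair agreement with occasional large gaps, so chart abundance from direct reads and use sweeps to show what grows. Audit the robot with (1 − p)^48, the chance that unbiased picking misses a type of frequency p. A minute value indicates systematic disagreement.

Until the first visit's frozen contents are sequenced, its genomes establish neither dominance nor single-type carriage. The bias has an unproven mechanism and a narrow evidence base, so audit it locally and apply no correction factor. Reads may also carry PCR bias, and one porA type can contain several strains.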